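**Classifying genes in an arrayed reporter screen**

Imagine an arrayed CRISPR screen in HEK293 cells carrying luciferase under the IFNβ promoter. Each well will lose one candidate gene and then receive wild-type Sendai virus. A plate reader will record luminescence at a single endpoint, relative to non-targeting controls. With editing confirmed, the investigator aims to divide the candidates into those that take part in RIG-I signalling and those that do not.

Such a screen can nominate participants, but an unchanged well cannot exclude one. In mouse embryonic fibroblasts, removing TRAF6 leaves interferon secretion intact after wild-type Sendai infection. It nonetheless impairs IL-6, and it partly reduces interferon with antagonist-defective Sendai strains, Newcastle disease virus or transfected double-stranded RNA. The dependence on strain has no established explanation. Its reach into human reporter lines and other genes is also unknown, so apparent negatives need a second round.

**Extend the stimulus panel.** This is the principal safeguard. Test edited and control cells in parallel with wild-type virus, an established C-mutant or V-deficient strain, and an unrelated RIG-I trigger such as transfected in vitro-transcribed double-stranded RNA. In fibroblasts, a multiplicity of infection of 10 and ELISA at 24 hours are suitable. Verify the conditions in the screening line, and score partial decreases.

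**Extend the outputs.** An IFNβ reporter does not report IL-6. Assay the medium for IL-6, IFNα and IFNβ, and evaluate each independently, confirming that control cells make enough to measure. Investigate reduced IL-6 through NF-κB DNA binding or IκBα transcripts.

**Examine both interferon regulatory factors.** IRF3 dimerisation survives TRAF6 loss even where interferon declines, so IRF7 must be tested as well. Because it is initially scarce, express it to the same level in edited and control cells and blot for phosphorylation. In mouse cells, non-α4 IFNα transcripts offer an indirect measure. They require sampling from early times together with secreted protein, because a late sample can miss an earlier deficit.

**Confirm by rescue.** Reintroduce the gene and apply a stimulus under which the defect appeared.

The final table should have three categories. Genes with a rescuable defect contribute to the affected response. Genes whose loss changes nothing across stimuli, outputs and times are dispensable in this line. Genes tested only in the original screen should be entered as unresolved, with the virus, dose, time and cell type recorded.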